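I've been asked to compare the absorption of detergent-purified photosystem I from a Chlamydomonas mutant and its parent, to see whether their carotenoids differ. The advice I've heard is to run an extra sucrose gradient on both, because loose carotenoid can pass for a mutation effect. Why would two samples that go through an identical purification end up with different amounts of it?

Carotenoids are hydrophobic and can travel with solubilized complexes, but why the amounts differ is unknown. Chance carryover and a real strain difference are both possible.

In Synechocystis trimers, unequal loose carotenoid mimics a mutation effect at 350–520 nm, and another gradient largely removes it while sparing the red chlorophyll difference. For my alga, that remains an open possibility.

I'll keep the initial spectra, since repurifying would also erase a real difference in the loose pool. Then I'll run both samples through one more gentle gradient and assign only persistent features to integral pigments.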